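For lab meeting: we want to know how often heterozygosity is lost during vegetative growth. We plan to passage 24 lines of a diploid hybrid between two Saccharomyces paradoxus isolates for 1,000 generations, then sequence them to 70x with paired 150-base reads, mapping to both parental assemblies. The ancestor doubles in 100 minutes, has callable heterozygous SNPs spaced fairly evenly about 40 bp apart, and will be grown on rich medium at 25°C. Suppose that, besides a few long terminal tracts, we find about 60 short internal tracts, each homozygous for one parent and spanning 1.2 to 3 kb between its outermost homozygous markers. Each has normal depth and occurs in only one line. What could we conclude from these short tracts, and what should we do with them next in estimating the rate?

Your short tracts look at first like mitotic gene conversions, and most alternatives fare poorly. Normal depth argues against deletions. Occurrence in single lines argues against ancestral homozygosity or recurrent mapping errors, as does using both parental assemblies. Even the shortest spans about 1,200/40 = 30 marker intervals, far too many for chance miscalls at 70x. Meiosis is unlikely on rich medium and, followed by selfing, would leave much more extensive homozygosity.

Could neighboring markers be wrong together, though, because they share reads? That is plausible for two or three SNPs lying within one 150-base read. Your shortest tract is 1,200/150 = 8 read lengths long, and your longest spans about 3,000/40 = 75 marker intervals. At 70x, hundreds of separate fragments cover each tract. A false call would require one parent's alleles to vanish from all of them, in just one line, while total depth stayed normal. I see no credible way for genotyping error to do that.

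I would therefore conclude, with high confidence, that these are real, copy-neutral losses of heterozygosity that arose during passage. Mitotic gene conversion is the likeliest mechanism, although the final genotypes do not prove it. Count all of them, with no need to confirm each one first. That gives 60/(24 × 1,000) = 0.0025 internal tracts per line per generation, with a Poisson standard error of √60/24,000, or about 0.0003. Describe this as the rate of detected internal tracts, and report the terminal tracts separately over the same denominator.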